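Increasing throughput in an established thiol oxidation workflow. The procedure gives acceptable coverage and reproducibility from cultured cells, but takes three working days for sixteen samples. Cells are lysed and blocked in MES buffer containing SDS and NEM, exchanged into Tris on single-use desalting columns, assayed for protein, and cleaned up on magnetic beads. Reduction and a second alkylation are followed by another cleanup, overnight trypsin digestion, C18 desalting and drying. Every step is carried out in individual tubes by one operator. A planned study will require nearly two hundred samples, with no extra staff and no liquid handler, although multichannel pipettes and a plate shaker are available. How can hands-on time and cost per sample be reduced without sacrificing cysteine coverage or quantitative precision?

Move to 96-well plates and drop the desalting columns, since the beads already remove SDS and NEM. Ethanol aggregates protein onto them efficiently from MES/SDS at pH 6, even with 100 mM NEM, so the exchange into Tris is unnecessary.

1. Assay the blocked lysate directly by BCA and plate equal amounts, around 50 µg.
2. Bind with 10:1 beads to protein in 50 to 80% ethanol, then wash three times on a plate magnet.
3. Reduce and alkylate on the same beads, rebind, wash and digest overnight.
4. Use volatile digestion buffer and replace C18 and drying with acidification, filtration and online trapping. Without a trap, use a C18 plate.

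First compare both workflows on four aliquots each, checking cysteine peptide counts, oxidation percentages and CVs. If binding is poor, check the ethanol fraction, bead amount and DNA shearing before changing the pH. Randomise samples across three plates, each with pooled controls.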